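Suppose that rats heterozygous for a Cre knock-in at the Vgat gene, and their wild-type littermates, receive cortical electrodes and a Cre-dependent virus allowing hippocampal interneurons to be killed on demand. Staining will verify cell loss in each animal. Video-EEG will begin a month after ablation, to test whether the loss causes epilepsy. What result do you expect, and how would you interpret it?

Model answer: Failed ablation is the obvious worry, but staining every brain will expose it. More serious is that a modified stock is presumed normal for the trait under study. Whatever came with its construction will then be ascribed to the experiment, as when vector remnants in the chromosome of a Bacillus production strain make untransformed cells test positive for a plasmid.

Here only knock-in rats undergo ablation. I expect them to seize more than their littermates, but any susceptibility of the line would enlarge that gap. Heterozygous Vgat-FlpO mice can seize after injection and implantation alone, at rates like those weeks after ablation, possibly because the insertion impairs inhibition. Evidence from one mouse colony justifies only suspicion in rats, but this design cannot dismiss it.

To settle it, randomize identically operated carriers to ablation or control treatment. After two weeks of recovery, record continuously for at least one week before ablation and four after. If neither the line nor the surgery promotes seizures, baselines and control carriers should be seizure-free. Either way, attribute to ablation only the increase in frequency beyond that in control carriers.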